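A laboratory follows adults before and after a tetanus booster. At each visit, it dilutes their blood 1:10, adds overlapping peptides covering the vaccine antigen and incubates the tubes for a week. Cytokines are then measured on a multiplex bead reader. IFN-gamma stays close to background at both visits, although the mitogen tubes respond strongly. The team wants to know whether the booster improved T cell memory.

**Did the booster fail?**

These data cannot tell. Blood proteases probably destroy peptides too early to sustain a week-long response, whichever instrument reads it. Mitogen cannot reveal that loss.

**What should change?**

Use low-endotoxin recombinant protein antigen at 5 µg/mL for the seven-day cultures. Keep the peptides for overnight assays or isolated mononuclear cells.

**How can the team check this?**

Evidence is limited and varies between laboratories, so they should run a known antigen in both formats, overnight and for seven days, in sensitized and unexposed donors. Peptide responses appearing only overnight suggest an artifact.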